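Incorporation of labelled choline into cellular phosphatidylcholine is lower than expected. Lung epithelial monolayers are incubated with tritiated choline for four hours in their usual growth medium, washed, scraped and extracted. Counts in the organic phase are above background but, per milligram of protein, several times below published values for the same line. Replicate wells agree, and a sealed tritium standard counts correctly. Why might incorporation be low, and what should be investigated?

The likeliest cause is dilution of the tracer by unlabelled choline in the growth medium. MEM contains about 7 µM choline, DMEM about 30 µM and Ham's F-12 about 100 µM, with serum adding more, so the same radioactivity can give severalfold different counts. Compare your medium and µCi per mL with the published method.

To test this, label parallel wells at 1 µCi per mL in the usual medium and in low-choline medium with dialysed serum. A large rise supports dilution. Adopt a defined concentration of around 10 µM, or keep your medium and add more tracer, avoiding prolonged choline starvation because it alters PC synthesis.

Next, check quenching, which a sealed standard does not test. Chloroform strongly quenches tritium, so dry extracts completely before adding scintillant. Spike a counted sample with known activity and make sure you are comparing dpm with dpm. Also check recovery by carrying labelled PC through the extraction, since consistent losses still give good replicates. Scraping directly into methanol helps.

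If those checks pass, count the aqueous phase over a one, two and four hour time course. Low counts in both phases suggest poor uptake or degraded tracer. High aqueous counts with little lipid labelling suggest slow conversion to PC, in which case match the published cell density and serum conditions, as quiescent monolayers can incorporate less. If these are A549s left unpassaged for weeks, try labelling four to seven days after seeding, since their lipid synthesis falls as they age and crowd.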